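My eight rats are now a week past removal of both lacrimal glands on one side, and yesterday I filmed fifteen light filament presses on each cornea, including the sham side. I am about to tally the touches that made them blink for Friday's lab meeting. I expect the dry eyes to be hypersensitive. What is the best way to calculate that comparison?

Split your tally by when the lids start closing. At one week, dry eyes can blink less during pressure but often just after release, so a single tally can disguise a reduced response as hypersensitivity.

Mark contact and lift-off in each clip. Compare paired eyes on the percentage of valid presses with a blink starting between those marks. Also report the percentage with a blink only immediately after lift-off, and the total of the two. This reversal rests on limited evidence, so check whether your pressure and total scores point in opposite directions.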